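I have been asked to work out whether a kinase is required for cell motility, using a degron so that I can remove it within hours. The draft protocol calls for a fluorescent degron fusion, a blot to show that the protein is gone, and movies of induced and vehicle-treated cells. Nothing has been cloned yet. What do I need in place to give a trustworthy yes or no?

The result will be a difference between two samples of one engineered line. It measures what depletion takes away from whatever function survived tagging.

That matters for Toxoplasma CDPK2A. In one line, its fluorescent degron depresses gliding so that auxin has no further effect, although the protein is degraded. An HA degron gives normal baseline gliding and a clear drop. The same fluorescent tag leaves the responses of CDPK1 and CDPK3 visible, so I can't predict my kinase's behaviour or assume that HA will help.

I'll therefore confirm depletion, then assay the untagged parent and tagged line with vehicle and inducer over at least three biological replicates, including the fraction moving as a readout. A normal baseline, or a response greater than the parent's, means I keep the line, though a low start may understate the effect. A low start without that response is inconclusive and calls for a short epitope or, if already used, an independent perturbation.

I don't need fluorescence, so I'm changing the draft to HA and adding the parent.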